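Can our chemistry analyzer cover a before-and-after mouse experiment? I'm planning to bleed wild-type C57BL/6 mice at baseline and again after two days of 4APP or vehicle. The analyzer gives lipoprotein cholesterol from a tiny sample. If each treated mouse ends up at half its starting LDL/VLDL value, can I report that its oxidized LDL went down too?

No, even with paired samples. In these mice, halved cholesterol comes with nearly doubled oxidation per unit protein in isolated LDL, implying little change in total oxidized LDL.

Save antioxidant-protected plasma at both bleeds. Run equal volumes, identically diluted into the linear range, in an apoB-capture assay with E06 detection. Don't normalize to apoB, which gives oxidation per particle. Compare the changes between drug and vehicle groups. If the signal falls clearly less than cholesterol, your analyzer's numbers overstate depletion. Make that per-volume signal the first criterion you try.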